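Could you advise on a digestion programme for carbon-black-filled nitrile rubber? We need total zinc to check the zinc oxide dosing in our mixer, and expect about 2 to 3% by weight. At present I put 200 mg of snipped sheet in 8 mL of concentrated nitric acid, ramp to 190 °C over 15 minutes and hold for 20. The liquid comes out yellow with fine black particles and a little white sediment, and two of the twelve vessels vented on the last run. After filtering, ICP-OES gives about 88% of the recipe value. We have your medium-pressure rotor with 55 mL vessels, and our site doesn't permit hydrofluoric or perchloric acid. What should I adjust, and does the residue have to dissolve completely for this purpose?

The residue needn't dissolve. Zinc oxide dissolves readily in nitric acid once the rubber is destroyed. The black particles are carbon black, and the white sediment is probably silica, clay or titanium dioxide. Your low result most likely comes from rubber left undigested, with possible spray losses from the vented vessels, whose results you should discard.

Reduce the sample to 100 mg, cut to 1 mm or less from several places in the sheet. Add 8 mL of nitric acid and 1 mL of hydrochloric, and leave the vessels open in the fume hood for 20 minutes. Ramp to 130 °C over 15 minutes and hold for 10, then to 200 °C over 15 minutes and hold for 30, provided that is within the limits in your rotor manual. The smaller portion and slower heating should stop the venting, but inspect the seals on those two vessels first.

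Cool, filter and rinse the residue thoroughly with warm 2% nitric acid before making up to 100 mL, since carbon holds on to solution. Dilute tenfold to give 2 to 3 mg/L zinc, and read at 206.200 and 213.857 nm against acid-matched standards.

Before rerunning, check the recipe calculation. Zinc oxide is only 80.3% zinc, and phr must be converted using the total formulation weight. An 80% active predispersed grade also needs allowing for.

The quickest way to separate digestion trouble from real underdosing is to include a carefully weighed laboratory mix. If that recovers 95 to 105% while production stays at 88%, look at the weighing and dust losses at the mixer. If both are low, redigest the washed residue and measure its zinc.

Should venting or low recovery persist, ash 0.5 g slowly to 550 °C and dissolve the ash in hydrochloric acid. Avoid this for PVC blends or other chlorinated compounds, which can lose zinc as the volatile chloride.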